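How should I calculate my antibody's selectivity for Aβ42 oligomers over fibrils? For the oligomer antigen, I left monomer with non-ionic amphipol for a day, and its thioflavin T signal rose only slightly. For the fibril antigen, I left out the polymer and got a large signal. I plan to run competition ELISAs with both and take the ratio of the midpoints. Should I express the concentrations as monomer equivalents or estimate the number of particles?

Use monomer equivalents, but first find out what your oligomer antigen contains. You may be comparing fibrils with fibrils. Aβ42 monomer can fibrillate extensively in amphipol with hardly any thioflavin T response, perhaps because polymer covers the fibril surface. Such a coat might affect antibody access too. The mechanism is unproven and the evidence covers few conditions, so inspect your own material.

Take both antigens at the same age for negative-stain electron microscopy and compare several fields. Look at amphipol alone as well, because its small spheres are easily mistaken for oligomers. If fibrils are common in the dim preparation, your ratio cannot measure oligomer selectivity.

In that case, remake the antigen. Assemble oligomers in dodecyl phosphocholine first, add amphipol second, and remove detergent with adsorbent beads last. Used this way, the polymer keeps the peptide fibril-free, though fluorescence will scarcely distinguish the new batch from the old. Image it again, confirm the species by size exclusion chromatography and NMR or limited proteolysis, and then run your ELISAs with a polymer-only control.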